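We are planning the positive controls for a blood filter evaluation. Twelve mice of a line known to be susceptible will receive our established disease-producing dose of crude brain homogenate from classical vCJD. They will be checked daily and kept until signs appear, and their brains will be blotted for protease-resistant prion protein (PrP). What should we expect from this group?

The species barrier is the obvious worry, but your line and dose are already known to work. Counting cases with one narrow test also gives me pause, since an antibody, for instance, can lose sight of a protein after enzymatic sugar removal. Such failures need an altered form to be present. Intravenous blood products, especially plasma, supply them: spinal-only deposits and transmissible illness without detectable abnormal PrP, which can make a filter look too good.

Your controls, though, receive crude classical brain homogenate. That produces the classical disease for which brain testing suffices. Expect typical illness and positive blots that fairly reflect transmission. Score this group by brain blot as planned, and report the positive fraction as its attack rate.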